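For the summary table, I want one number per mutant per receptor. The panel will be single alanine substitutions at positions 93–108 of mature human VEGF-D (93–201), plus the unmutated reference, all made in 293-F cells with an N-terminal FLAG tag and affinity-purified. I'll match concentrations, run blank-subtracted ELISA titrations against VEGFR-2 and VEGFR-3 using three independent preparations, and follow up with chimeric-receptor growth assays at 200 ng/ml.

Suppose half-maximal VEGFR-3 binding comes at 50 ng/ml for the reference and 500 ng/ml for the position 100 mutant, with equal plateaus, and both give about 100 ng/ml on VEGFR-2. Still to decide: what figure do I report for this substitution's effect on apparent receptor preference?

I need to check that these half-maximal concentrations can fairly be compared. An ELISA titration works most simply for a stable ligand whose detection is unaffected by the mutation. Mature VEGF-D is a largely non-covalent dimer, so a substitution could alter the fraction that is properly folded and assembled. But simply having less active protein would shift both receptor curves together. Explaining the VEGFR-3 result that way would require about 90% of the mutant to be inactive, which does not fit its unchanged VEGFR-2 curve. A common concentration error also cancels in the ratio between receptors.

I also wonder about detection, since position 100 lies near the FLAG tag and could fall within an anti-VEGF-D antibody's epitope. A tenfold shift caused by poorer detection should show up on both receptors, though, and the equal plateaus give further reassurance. Bivalent binding to coated receptors means these values are not true dissociation constants, but I am only claiming an apparent preference under matched conditions.

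So I can normalise each receptor to the reference. Relative binding potency is 50/500, or 0.1, for VEGFR-3 and 100/100, or 1.0, for VEGFR-2, and those are my two table entries. For the effect on preference, I would report a tenfold shift toward VEGFR-2, arising entirely from weaker VEGFR-3 binding. The reference favours VEGFR-3 twofold and the mutant favours VEGFR-2 fivefold. I would label the figure as a ratio of ELISA EC50 ratios and report the single-dose growth results separately.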